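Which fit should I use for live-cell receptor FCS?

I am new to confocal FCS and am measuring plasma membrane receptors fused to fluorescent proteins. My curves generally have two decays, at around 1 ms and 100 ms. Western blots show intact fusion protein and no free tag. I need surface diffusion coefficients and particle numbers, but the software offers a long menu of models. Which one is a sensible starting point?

Choose slow 2D plus fast 3D diffusion, all multiplied by a photophysics term started at 5–10 µs. Your focus includes cytoplasm, and intact receptor on intracellular membranes can cause the 1 ms decay, so a clean blot does not establish blinking. Mislabeling that motion makes both your dark fraction and your surface count too high. This has been shown for few receptors, so check yours by opening the pinhole to twice its diameter. A diffusion time will get longer. If the fast time barely moves, use a photophysical term for it instead.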